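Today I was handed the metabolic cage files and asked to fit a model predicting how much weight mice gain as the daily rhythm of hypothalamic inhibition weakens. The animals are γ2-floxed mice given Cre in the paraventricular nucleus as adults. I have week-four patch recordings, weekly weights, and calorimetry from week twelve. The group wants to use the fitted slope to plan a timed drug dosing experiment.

My slope would mean what they want only if the neurons were still there at week twelve. Nothing in these files shows that. Adult γ2 deletion can give convincing disinhibition at four weeks and cell death by eight to twelve. I could end up fitting lesion size and recommending a drug for missing cells.

I will start by listing cell loss as a mechanism. Paraventricular lesions cause obesity and flat rhythms, so those outcomes cannot tell me whether the cells are dead or unresponsive. Healthy weights in a developmental knockout would not reassure me, since early loss may be compensated.

My priority is tissue from about four, eight and twelve weeks, with cleaved caspase-3 staining and neuron counts that do not rely on the reporter. Recordings miss dead cells. I also need Cre-injected wild types for vector toxicity. Then I can compare when weight diverges with when degeneration begins, and request calorimetry before that point.

Even with survival, deletion changes the amount of inhibition along with its rhythm. The model needs mice carrying both the floxed allele and a Rosa26 lox-stop-lox γ2 copy, injected with Cre as adults. Before using their data, I want near-normal protein that is constant across four times of day, inhibitory currents that persist without a day–night difference, and intact neurons at the endpoint.

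To decide whether my model should use responsiveness or mean activity, I will propose Kir2.1 and NaChBac groups to clamp activity low and high. Each needs a survival check and c-Fos after fasting versus two hours of refeeding. Chronic excitation does not always kill, so I should not presume either outcome.

I cannot just subtract a lesion effect. The degeneration evidence is mostly qualitative, and nobody has given me a measure of its contribution to weight. The dosing estimate will wait for the histology and replacement data.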